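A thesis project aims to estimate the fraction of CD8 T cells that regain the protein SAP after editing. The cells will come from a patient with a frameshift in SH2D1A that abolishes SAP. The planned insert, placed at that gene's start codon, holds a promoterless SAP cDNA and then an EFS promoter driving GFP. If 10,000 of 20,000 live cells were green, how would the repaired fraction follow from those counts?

The two proteins depend on different promoters. Let G be the green fraction and q the share of green cells making SAP. The fraction both green and repaired is G × q, so answering 50% assumes that q equals one.

In patient T cells with this insert at SH2D1A, G is about one half but q is near zero. Only SAP staining reveals that.

Joining the cDNA, minus its stop codon, to GFP through a P2A peptide, with no internal promoter, produces both proteins from one transcript. That restores SAP in nearly half the cells and brings q close to one. Build that insert, and use its G.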